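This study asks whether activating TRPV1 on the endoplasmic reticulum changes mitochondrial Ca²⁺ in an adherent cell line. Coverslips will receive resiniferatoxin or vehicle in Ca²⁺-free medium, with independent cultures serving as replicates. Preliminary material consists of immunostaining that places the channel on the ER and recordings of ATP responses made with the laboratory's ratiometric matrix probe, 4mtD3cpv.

The primary readout will be mito-R-GECO1, because a slow leak may raise matrix Ca²⁺ too little for 4mtD3cpv, however well that probe reports ATP. We will compare (F − F₀)/F₀ with time-matched vehicle, taking F₀ as each cell's background-corrected baseline. Doses will extend to 10 µM, since nanomolar agonist may be insufficient. Analysis will cover the first five minutes, as the response can reverse by 30 minutes. Support for these choices comes from one cell line, so we will verify ER release and exclude pH-driven brightening in parallel cultures.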